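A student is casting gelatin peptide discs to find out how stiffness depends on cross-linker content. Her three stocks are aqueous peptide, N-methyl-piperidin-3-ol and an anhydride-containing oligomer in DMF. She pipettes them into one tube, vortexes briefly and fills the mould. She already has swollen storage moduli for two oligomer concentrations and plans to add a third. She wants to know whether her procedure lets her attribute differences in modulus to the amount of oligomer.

Begin with what produces the reading. Unprotonated peptide amines react with anhydride groups, joining chains into a network. For an ideal network, G′ ≈ νRT, where ν is the molar concentration of elastically active strands, R is the gas constant and T is absolute temperature. The modulus therefore reflects the recipe, provided the ingredients are evenly distributed before the network forms.

That condition can fail when concentrated K₂HPO₄ is the base. It forms a precipitate on meeting the peptide, and any oligomer present starts cross-linking an uneven mixture. In that case, peptide and base must be mixed until clear before the oligomer is added.

Her base, however, is N-methyl-piperidin-3-ol, which does not cause this precipitation. With no solid to redissolve, a brief vortex is sufficient, and a separate premixing stage has no expected benefit.

She should therefore carry on combining all three stocks, vortexing briefly and casting promptly. If peptide, base, solvent fraction, curing and swelling conditions stay constant, she can attribute differences beyond the replicate scatter to oligomer content.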